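Can an average misdescribe everyone in it? When a demonstration of reward locations is hidden, some observers start copying all its choices, even the bad ones, for reasons still unknown. Their excellent recall gets reported as modest forgetting across the group. Pooling disguises a sharp change in one component as a weak general one.

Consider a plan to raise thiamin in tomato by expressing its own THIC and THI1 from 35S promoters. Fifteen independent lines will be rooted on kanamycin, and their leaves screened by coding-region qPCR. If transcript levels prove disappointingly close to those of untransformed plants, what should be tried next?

The crowd here is a population of RNA molecules, with transgenic messages as the distinctive subgroup. Unlike the other observers, native messages may also dwindle. Expression would then be underestimated, prompting a needless change of promoter.

This remains a possibility to test in tomato. Arabidopsis with both transgenes can accumulate over ten times the normal free thiamin without raised totals, apparently by damping its own THIC and even its riboswitch-free THI1.

The next step is therefore to reassay the existing lines. Use primers for a transcribed region exclusive to each construct, verifying that untransformed leaves are negative. From the same leaves, quantify free thiamin, monophosphate and pyrophosphate individually by LC–MS/MS. Advance lines with transgene RNA and improved vitamer content, however unremarkable their totals.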